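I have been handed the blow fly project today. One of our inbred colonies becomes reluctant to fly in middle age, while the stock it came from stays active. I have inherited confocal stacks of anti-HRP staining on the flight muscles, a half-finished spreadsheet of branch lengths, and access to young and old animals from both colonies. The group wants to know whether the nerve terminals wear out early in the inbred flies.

What would finishing the spreadsheet tell me? It would give the extent of neuronal membrane, including any that no longer bears synapses. Flight-impaired Drosophila mutants often keep or add branch length as their synapses decay, so I could get reassuring lengths from damaged terminals.

I need to ask how many boutons still have their synaptic proteins. I will stain new animals of both ages for HRP, Synapsin and dPak, and image one fiber region to a constant depth. I must choose boutons on HRP before viewing anything else, or I will overlook the empty ones. With cutoffs set on young source flies, each marker's score will be 100 × positive boutons / all boutons.

The deciding test is the colony-by-age interaction in those scores. I will keep length as a two-sided secondary measure and record flight separately, since staining cannot establish function.

I am borrowing from modest evidence in another species. My first task is therefore a trial batch, to see whether the antibodies recognize blow fly junctions and which way length moves.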